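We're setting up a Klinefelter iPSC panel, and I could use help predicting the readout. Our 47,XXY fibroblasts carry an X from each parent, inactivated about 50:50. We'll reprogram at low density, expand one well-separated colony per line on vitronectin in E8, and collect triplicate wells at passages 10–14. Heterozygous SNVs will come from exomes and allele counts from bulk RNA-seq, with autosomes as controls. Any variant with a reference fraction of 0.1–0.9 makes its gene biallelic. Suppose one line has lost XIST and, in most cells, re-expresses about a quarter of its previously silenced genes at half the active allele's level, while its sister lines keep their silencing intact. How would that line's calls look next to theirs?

A fibroblast reprogrammed and expanded in E8 becomes a primed iPSC, normally retaining its inactive X and passing that choice to its descendants. The starting 50:50 mosaicism therefore separates into lines expressing one parental X or the other.

A colony with two founders could mimic reactivation, but oppositely inactivated cells would need to make up at least about 10% of it. Low-density plating and well-separated colonies make that unlikely. Mixing would also turn nearly all informative X-linked genes biallelic, whereas partial erosion leaves most monoallelic.

In an eroded cell, a reactivated allele at half strength supplies one third of the transcripts. If roughly 60–90% of cells do this, its bulk share is about 0.23–0.31, comfortably above 0.1, although thinly covered sites may occasionally be missed.

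The XIST-negative line should therefore show clearly more biallelic X-linked calls across its three wells. About a quarter of the informative, previously silenced genes will switch, with reference fractions near 0.3 or 0.7, while the rest stay monoallelic. Its sisters will be biallelic mainly at pseudoautosomal and escape genes, and autosomal calls will look alike in all lines.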